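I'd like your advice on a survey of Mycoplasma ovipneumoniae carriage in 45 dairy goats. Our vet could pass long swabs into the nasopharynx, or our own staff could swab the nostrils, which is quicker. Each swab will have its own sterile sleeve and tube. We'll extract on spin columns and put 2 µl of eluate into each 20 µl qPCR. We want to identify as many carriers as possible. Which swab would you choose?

The usual fear is carrying DNA from goat to goat, but individually sleeved and tubed swabs make that unlikely.

I'd look harder at what else each swab collects, and at the assumption that purification removes it. A cleanup passes along some unwanted substances, and these can smother the signal from a target that is really there. In mass spectrometry of immune peptides, routine desalting can reduce the number identified, probably in part because detergents and polymers come through and hamper ionisation.

Here the nostril supplies mucus, debris and host cells, and the column may leave enough behind to hold back the PCR. You would then record carriers as uninfected.

In sheep, nasal extracts can be so inhibitory that a 1:10 dilution finds several times more positives, yet still misses most carriers. Nasopharyngeal swabs give more target, less background DNA and less inhibition. For goats this is only a suspicion, but I'd book the vet.

Take both swabs from the first dozen animals to compare the sites. Run every extract neat and at 1:10, counting specific amplification in either well. Without inhibition, the diluted well should come up about 3.3 cycles later. If the gap is clearly smaller, or some samples amplify only when diluted, keep both wells throughout the survey.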